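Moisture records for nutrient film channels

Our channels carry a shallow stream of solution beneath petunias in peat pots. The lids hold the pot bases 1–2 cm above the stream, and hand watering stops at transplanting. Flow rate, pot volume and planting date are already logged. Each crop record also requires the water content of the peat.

1. View roots through the channel end, because lifting pots can create bundles.
2. Score them as unconnected, separate or bundled. Clearance does not ensure dryness, since a wick of only three touching roots can keep peat above 70% water by volume.
3. Sample each group after transplanting and after establishment, because dry pots can become soaked once roots cross.
4. Record group counts and 100 × grams lost on oven drying / pot cm³ separately, as pooling hides the extremes.
5. Tease apart several bundles and check for drying against undisturbed pots, because evidence in channels is limited.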